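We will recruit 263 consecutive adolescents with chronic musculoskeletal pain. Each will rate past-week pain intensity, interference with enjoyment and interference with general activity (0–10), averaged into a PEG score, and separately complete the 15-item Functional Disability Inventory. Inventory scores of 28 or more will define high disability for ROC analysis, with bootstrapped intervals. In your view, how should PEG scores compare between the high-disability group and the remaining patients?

Let's follow the pain into each number. An adolescent whose pain limits walking, school and chores reports that difficulty on the Functional Disability Inventory. The same limitation feeds directly into PEG's activity item, and usually into enjoyment and intensity too. Averaging preserves that shared signal.

What gets left behind? We lose the distinction between someone who functions despite intense pain and someone disabled by fatigue or fear of movement with only moderate pain. Those patients create overlap, but they would have to dominate the sample to erase the difference. That is unlikely when two of the three items measure interference.

Next we split the inventory at 28 out of 60. Patients just either side will look alike, which limits discrimination, but consecutive recruitment should give us plenty further from the threshold. Shared self-report may strengthen the association somewhat, although the questionnaires are scored separately, so the comparison is not circular.

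We should therefore expect clearly higher PEG scores in the high-disability group. As rough estimates, means might be 6 to 7 against 4 to 5, with overlapping distributions and an area under the ROC curve around 0.8. That would support PEG as a brief indicator of self-reported disability.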